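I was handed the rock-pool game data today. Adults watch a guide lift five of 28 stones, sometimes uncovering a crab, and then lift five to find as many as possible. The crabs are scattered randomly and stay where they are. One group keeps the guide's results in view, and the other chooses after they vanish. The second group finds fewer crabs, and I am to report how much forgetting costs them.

I can't call this forgetting from the means. Once the display vanishes, a few players may switch to repeating all five stones, empty ones too, despite understanding the game. They would score badly with every location remembered.

I'll therefore classify individuals first. Ignoring rounds where the guide found five crabs, I'll mark anyone who matches the full set at least half the time. Then I'll compare their share in each group and describe the gap with and without them. If it mostly closes, I'll report a copying subgroup whose reasons still need testing.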